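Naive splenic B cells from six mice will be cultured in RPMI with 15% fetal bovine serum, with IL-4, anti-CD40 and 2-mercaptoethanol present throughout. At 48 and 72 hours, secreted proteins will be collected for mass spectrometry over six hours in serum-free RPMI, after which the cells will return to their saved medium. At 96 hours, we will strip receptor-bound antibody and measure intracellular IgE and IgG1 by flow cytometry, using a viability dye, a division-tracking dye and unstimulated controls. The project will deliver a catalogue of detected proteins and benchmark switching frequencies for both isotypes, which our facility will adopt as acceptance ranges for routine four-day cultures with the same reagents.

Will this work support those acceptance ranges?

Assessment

An acceptance range has to describe the cultures it will judge, and these cells will have a different history from routine ones. They spend two six-hour periods without serum, with washes and transfers around each. Twelve hours is only an eighth of the culture, but the timing matters. Naive B cells spend roughly the first day and a half preparing to divide, so both interruptions land during rapid proliferation and switching.

IL-4, anti-CD40 and 2-mercaptoethanol remain present, so the switching signals and thiol support continue. Returning the saved medium also restores accumulated secreted factors. Neither measure replaces the lipids, transferrin, albumin and growth factors missing during collection. Switching rises with division number, and with cycles of around eight to twelve hours, the pauses could cost up to about one division. IgE generally needs more divisions than IgG1, so the two could shift unequally. Stress signalling and selective death could also alter switching within a division, which leaves me unsure of the size or even the direction of the bias.

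Could the controls reveal it? The viability dye excludes dead cells, and the tracking dye shows how far survivors divided, but neither shows what uninterrupted cells would have done. Unstimulated cells only establish background. The staining itself seems sound, since stripping removes IgE captured on CD23 that would otherwise make unswitched cells look positive.

Six mice will give fairly rough limits, though that is tolerable for an initial benchmark. Adding mice would not address the larger difficulty, because every culture would share the same interruptions. The facility would risk rejecting healthy routine cultures or accepting poor ones.

As designed, the work should support the protein catalogue, but I am fairly sure it cannot establish those acceptance ranges. I would split each mouse's cells into one culture for protein collection and another kept in 15% serum for all 96 hours under routine handling, then set the ranges from the uninterrupted cultures alone.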